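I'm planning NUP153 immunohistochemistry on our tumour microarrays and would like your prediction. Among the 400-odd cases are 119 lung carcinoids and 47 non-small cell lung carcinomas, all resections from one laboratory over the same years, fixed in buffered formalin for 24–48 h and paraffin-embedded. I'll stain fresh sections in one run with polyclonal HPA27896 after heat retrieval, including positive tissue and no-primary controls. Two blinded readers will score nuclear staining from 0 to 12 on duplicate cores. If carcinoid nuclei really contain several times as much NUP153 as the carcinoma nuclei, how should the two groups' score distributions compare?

I'd expect the carcinoids to score higher, with more intense staining in more nuclei. Could fixation distort that by masking the epitope in one tumour type? It would need to affect the groups very differently, yet both are lung resections from the same laboratory and years, fixed for 24–48 hours and retrieved and stained together. A polyclonal antibody is also less vulnerable to losing any single epitope. Variation between blocks should add scatter without erasing a severalfold difference.

So the expectation holds. Carcinoids should cluster towards higher scores and carcinomas lower, with some overlap. The medians should separate clearly with 119 and 47 cases, although the scores won't scale proportionally with protein.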